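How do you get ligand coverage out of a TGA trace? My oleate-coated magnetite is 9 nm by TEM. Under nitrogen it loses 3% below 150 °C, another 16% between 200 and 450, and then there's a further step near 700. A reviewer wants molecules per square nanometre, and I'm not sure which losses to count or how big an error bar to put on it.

Count the 16% between 200 and 450 °C, which gives about 3.3 oleates per square nanometre. The first 3% is water and solvent. The step near 700 °C is most likely carbon left by the ligand reducing the magnetite and leaving as CO and CO2, so much of that mass is oxygen from the core and you shouldn't simply add it.

Coverage is the number of ligands divided by the core surface area. Per gram of sample, 0.16 g of oleate at 281.5 g/mol is 3.4 × 10²⁰ molecules. The specific area of spheres is six divided by the product of density and diameter, which is 129 m²/g for 9 nm and 5.18 g/cm³. Your remaining 0.81 g of core therefore has 104 m², or 1.04 × 10²⁰ nm². The resulting 3.3 is reasonable for an oleate monolayer.

I'd report 3.3 ± 0.6 and call that an estimated uncertainty. An error of 0.5 to 1 nm in mean diameter contributes 6 to 11%, and one percentage point in mass loss contributes about 7%, giving 10 to 13% in quadrature, with the rest allowing for faceting and sample variation. Substitute your own scatter if you can run three samples. If the size distribution is broad, use the sum of cubed diameters divided by the sum of squared diameters as your mean.

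Two biases deserve a sentence to the reviewer. Residual carbon makes the figure low, by about 0.25 per square nanometre for each percentage point of ligand missed, so counting the entire 700 °C step gives a generous upper limit. Free oleic acid makes it high, so look for its infrared band near 1710 cm⁻¹ and wash again if it's there.

If the late step exceeds a few percent, get CHN analysis, which measures the carbon directly. Oleate is about 77% carbon, so 16% ligand predicts 12.3% carbon. If you find appreciably more in a well-dried sample, calculate the coverage from that instead.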